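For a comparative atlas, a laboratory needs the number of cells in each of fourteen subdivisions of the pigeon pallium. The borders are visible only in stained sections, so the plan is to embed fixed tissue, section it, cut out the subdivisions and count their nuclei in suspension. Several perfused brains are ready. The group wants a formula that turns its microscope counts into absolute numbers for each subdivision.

Ordinarily one would report concentration times volume for each subdivision, but this assumes that all its nuclei reach the suspension. Sectioned and microdissected mouse cortex can yield roughly 25-30% fewer than intact cortex, even without washing or visible loss. Nuclei struck by the blade explain only a few percent. The rest probably disappears in many small handling losses, whose separate shares are unknown.

Suppose subdivision i contains Nᵢ cells. Each operation retains some fraction, and those fractions multiply to an overall recovery p. The observed count is nᵢ = pNᵢ. More aliquots sharpen nᵢ but reveal nothing about p. If p is shared across subdivisions, however, Σnᵢ = pΣNᵢ, and a symmetric opposite hemisphere supplies ΣNᵢ. This leads to the following procedure.

1. Leave one hemisphere of each bird unsectioned. Dissect its pallium whole and count it to obtain W.
2. Section the other hemisphere and pool the pieces by subdivision. Use the same outer boundaries and treatment of fiber tracts on both sides, since a mismatch would be read as loss.
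3. Homogenize each pool in a known volume containing DAPI, such as 500 μl for a small region. Sample directly from the homogenizer, and multiply concentration by volume to get nᵢ.
4. Compute F = W/Σnᵢ for that bird.
5. Calculate Nᵢ = F × nᵢ, and only then average across birds. Publish the raw counts and factors too.
6. Confirm that F is similar among birds, and compare W with independent counts of identically defined pallium. The corrected sum equals W by algebra, so that match proves nothing.

Scaling leaves each subdivision's percentage unchanged and cannot repair preferential loss of a region or cell type. For finely dissected 200 μm mouse sections lacking a control, about 1.4 is a provisional factor with limited support. Pigeon tissue requires a fresh measurement.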